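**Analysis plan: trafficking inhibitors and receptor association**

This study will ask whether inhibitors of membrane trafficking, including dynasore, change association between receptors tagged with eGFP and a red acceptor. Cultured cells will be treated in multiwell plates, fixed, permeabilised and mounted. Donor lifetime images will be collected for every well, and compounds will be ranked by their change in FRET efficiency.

Ordinarily, treatment-matched donor references would account for drug effects, but they cannot reliably cancel added light whose share differs between cells. Dynasore's fluorescence can survive processing and resemble strong FRET. We will therefore first image fully processed drug and vehicle blanks. For each compound, f will equal drug-dependent counts in untransfected cells over total counts in expressing cells. Compounds will be ranked only if the predicted shortening, f(τcell − τdrug), is well below the expected effect. Hits with shorter lifetimes but higher acceptor anisotropy will be flagged as probable artefacts.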